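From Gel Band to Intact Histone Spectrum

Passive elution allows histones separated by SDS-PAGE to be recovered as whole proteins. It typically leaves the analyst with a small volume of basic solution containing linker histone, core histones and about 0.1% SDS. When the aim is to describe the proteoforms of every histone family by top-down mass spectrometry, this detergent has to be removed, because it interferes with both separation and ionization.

Add one-third volume of 100% (w/v) trichloroacetic acid, chill and centrifuge. At about 25%, the acid collects H1 with the core histones in a redissolvable pellet. Reserve cold acetone for rinsing that acidic pellet. Although acetone is the customary precipitant, in basic eluates it can cost the entire H1 signal and introduce misleading peaks at +98 Da intervals. Neither low temperature nor haste is a dependable safeguard. This advice has had little testing, so verify with a standard, before and after cleanup, that H1 persists and no such peaks arise.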